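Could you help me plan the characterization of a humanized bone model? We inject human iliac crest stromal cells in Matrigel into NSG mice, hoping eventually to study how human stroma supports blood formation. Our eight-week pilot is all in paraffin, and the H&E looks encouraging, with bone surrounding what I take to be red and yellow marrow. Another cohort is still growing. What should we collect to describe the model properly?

Your first priority is to find out whether that yellow marrow is fat. Adipocytes lose their lipid during embedding, and pockets of unresorbed Matrigel can leave very similar holes, even at eight weeks.

This week, stain the pilot blocks for perilipin. At the next harvest, set aside tissue for cryosections and Oil Red O, which is useless on your existing blocks. Take known fatty tissue through each procedure alongside the grafts.

Accept holes as adipocytes if they have perilipin rims with supporting lipid staining. If the controls work and both graft stains are blank, describe non-adipocytic spaces that are probably matrix. Until then, call them clear vacuolar spaces of undetermined identity. Evidence for the gel explanation is indirect and comes from a single model, so yours could well contain true fat. A negative would also leave your cells' capacity to make fat an open question.

Next, check that the red marrow is more than a reaction to the implant. With a host femur beside it, search for megakaryocytes, sinusoids containing erythrocytes, and developing erythroid, granulocytic and lymphoid cells, remembering that NSG mice are lymphoid-deficient. Add endomucin for vessels and CXCL12 for stroma.

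Dissociate some grafts fresh and measure mouse lineage-negative, Sca-1-positive, c-Kit-positive cells, including CD34 and CD16/32 to separate myeloid and erythroid progenitors. Acquire generously, because late progenitors are scarce. If you can, add harvests in the first days, at one to two weeks and at a month. You want to see neutrophils and macrophages recede while progenitors remain.

Then combine a human-specific nuclear marker with osteopontin, and with collagen II in the early grafts, where any cartilage is most likely to appear. Mouse-specific CD45 should label the blood cells. Call a tissue human only when both its identity and its donor label are established. These results can justify "marrow-like," but you will need long-term reconstitution assays to claim a working stem cell niche.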